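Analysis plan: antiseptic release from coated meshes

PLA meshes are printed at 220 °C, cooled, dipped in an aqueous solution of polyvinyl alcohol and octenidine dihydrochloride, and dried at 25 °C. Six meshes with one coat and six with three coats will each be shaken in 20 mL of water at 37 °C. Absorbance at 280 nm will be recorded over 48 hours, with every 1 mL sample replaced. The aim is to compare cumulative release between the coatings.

Octenidine heated to around 220 °C can lose much of its water solubility, which would call for a surfactant medium. Here it is applied after the meshes cool and never experiences that heat, so water remains appropriate. We will confirm that 20 mL can dissolve three times the largest load, using the purchased salt's solubility. Concentrations will come from aqueous standards, with drug-free coated meshes as blanks. Cumulative release will be corrected for withdrawn samples, divided by measured drug content, and reported for each coating as a mean and standard deviation at every time point.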